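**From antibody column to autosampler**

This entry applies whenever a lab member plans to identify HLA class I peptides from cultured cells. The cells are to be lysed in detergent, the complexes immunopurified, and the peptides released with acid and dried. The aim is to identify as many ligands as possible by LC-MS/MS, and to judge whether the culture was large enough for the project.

1. **Clean the peptides on a polyhydroxyethyl aspartamide (PHEA) hydrophilic interaction tip.** C18 carries over detergents and polymers that suppress peptide signal. PHEA removes them, giving about threefold more identifications in heavily contaminated cell-line preparations, although gains vary.
2. **Pack 10 µl of PHEA** (12 or 20 µm, 200 Å) at 350g for 1 minute, over glass fiber to support it.
3. **Condition the bed** with 100 µl each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water. Equilibrate twice with binding solvent so that peptides will bind.
4. **Dissolve the peptides** in 10 µl of 200 mM ammonium formate, add 90 µl of acetonitrile to promote retention, and load.
5. **Wash with 100 µl of binding solvent** to clear contaminants.
6. **Elute twice** with 100 µl of 50% acetonitrile containing 0.2% acetic acid, since more water releases peptides.
7. **Judge culture size from the cleaned run.** An unproductive C18 eluate can hide hundreds of peptides, so dry it and take it through these steps before expanding the culture.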